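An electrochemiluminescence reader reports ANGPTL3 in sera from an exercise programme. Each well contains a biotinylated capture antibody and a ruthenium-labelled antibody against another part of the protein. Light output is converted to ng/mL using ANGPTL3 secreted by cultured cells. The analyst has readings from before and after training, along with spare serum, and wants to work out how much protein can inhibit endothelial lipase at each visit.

Start from what produces light: a molecule must hold both antibodies at once. Every full-length chain carries both epitopes, so, ignoring fragments and complexes,

signal ≈ aT + bM,

where T and M are trimer and monomer mass concentrations, and a and b are their responses.

The standard is mostly trimer, so calibration divides by a:

reported concentration ≈ T + (b/a)M.

Only T is wanted, since inhibition requires trimerisation. Yet M appears to dominate in serum, so expect more than twofold overstatement. Parallelism cannot expose this because dilution scales both terms, and trimer recovery tests only the first.

We therefore need b to be zero. A monomer has one copy of each epitope, whereas a trimer has three. If both antibodies are the same clone, capture leaves a monomer nothing to detect. The procedure follows.

1. Biotinylate one portion of a monoclonal and ruthenium-label another. Try an N-terminal clone, since that domain stays trimeric and active after cleavage.
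2. Calibrate with wild-type protein checked by mass photometry or blue native PAGE. For intact trimer, nM = ng/mL ÷ 190.
3. Fractionate pooled serum on Superdex 200, assaying trimer, total and ANGPTL3/8. Expect one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
4. Repeat with separate spikes. Wild type should raise the trimer peak. Trimerisation-defective L124A should raise the second total peak while barely affecting trimer signal, showing that b is near zero.
5. Confirm monomer by immunoprecipitation and blue native PAGE, because it elutes misleadingly early.
6. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge the antibodies. Correct any response or change clone.
7. Standardise fasting, and report trimer, total, their ratio in matching units, and ANGPTL3/8 at both visits.

Monomer inactivity is inferred from mutants, and its predominance rests on few samples. Larger oligomers also count towards T, which is not a validated predictor of percentage inhibition in vivo.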